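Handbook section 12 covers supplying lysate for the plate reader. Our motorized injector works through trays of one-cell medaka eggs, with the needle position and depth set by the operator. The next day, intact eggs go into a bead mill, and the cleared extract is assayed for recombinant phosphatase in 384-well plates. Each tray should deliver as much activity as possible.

1. Load an ef1αA-driven Ds plasmid (10 ng/µL) with Ac transposase mRNA (100 ng/µL). β-actin plasmid and capped mRNA roughly match it in cytoplasm, but only ef1αA gains substantially in yolk.
2. Program 2–4 nL into the yolk. Milling recovers protein made outside the embryo, so expect roughly 3.5 times the activity of conventional cytoplasmic delivery.
3. Load a quarter more eggs, because survival drops modestly.
4. Mill after one day at 28°C, since activity then declines.
5. Compare lysates from both sites on your first tray, because supporting evidence is limited.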